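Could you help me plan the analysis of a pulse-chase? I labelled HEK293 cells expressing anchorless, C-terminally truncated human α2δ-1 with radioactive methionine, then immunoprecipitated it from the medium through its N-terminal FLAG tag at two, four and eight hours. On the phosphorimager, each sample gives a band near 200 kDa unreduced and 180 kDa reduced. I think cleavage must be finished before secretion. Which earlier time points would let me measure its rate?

Hold off on earlier points, because there may be little cleavage to time. Your kind of construct can migrate about 20 kDa lower on reduction even when mostly uncut. Radioactive detection inherits that gel behaviour, and FLAG recovers both forms. I would proceed as follows.

1. Purify unlabelled protein from a parallel culture under the same conditions.
2. Immunoblot it, reduced and unreduced, with an antibody to δ. Stop the run early enough to retain products around 25 kDa. The decisive observation is whether the 180 kDa band still contains δ.
3. Give one portion 10 mM DTT overnight at 4 °C and leave another untreated. Desalt both and acquire linear MALDI-TOF spectra in sinapinic acid. Departure of truncated δ would remove around 11 kDa plus its sugars. Compare the spectra directly, as glycans make sequence mass a poor reference.
4. If blot and spectra disagree, reduce again under denaturing conditions, because surviving disulphides can conceal a cut.

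I expect retained δ and essentially unchanged mass, meaning that you are mainly following secretion of a single chain. Pursue cleavage kinetics only if you detect released δ.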